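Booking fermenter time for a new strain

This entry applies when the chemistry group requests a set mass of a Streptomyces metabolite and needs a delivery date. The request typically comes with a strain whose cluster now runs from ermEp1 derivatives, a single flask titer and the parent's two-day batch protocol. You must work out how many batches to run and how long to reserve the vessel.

A flask titer is one point on an accumulation curve. Replacement promoters can start that curve roughly half a day later and extend it by days.

1. Sample both strains in triplicate every 12 h for at least 96 h, continuing until production plateaus, because the parent's schedule may cut production short.
2. Set harvest from the new strain's curve, because the shift is not established for every system.
3. Calculate batches as requested mass / (harvest titer × volume × recovery), rounding up to cover the order.
4. Book the measured duration plus turnaround per batch, and sample the first, because scale can alter timing.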